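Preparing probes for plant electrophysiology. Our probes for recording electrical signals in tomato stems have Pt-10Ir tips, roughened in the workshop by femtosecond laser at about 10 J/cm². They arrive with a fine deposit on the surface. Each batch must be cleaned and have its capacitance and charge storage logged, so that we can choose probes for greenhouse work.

1. Keep tips out of the sonicator. One minute in ethanol can shear off 5–10 µm features, cutting both readings although tips look undamaged.
2. Take electron micrographs first, because losses only show by comparison.
3. Secure tips and apply CO₂ snow at 30° to the stage. It stabilizes comparably and keeps more performance, removing pieces up to 2–4 µm.
4. Reimage the same spots to find the gentlest spray that clears nanoparticles.
5. Cycle in saline beside uncleaned tips and compare images to confirm stability. Check durability in stems separately, as it is untested.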